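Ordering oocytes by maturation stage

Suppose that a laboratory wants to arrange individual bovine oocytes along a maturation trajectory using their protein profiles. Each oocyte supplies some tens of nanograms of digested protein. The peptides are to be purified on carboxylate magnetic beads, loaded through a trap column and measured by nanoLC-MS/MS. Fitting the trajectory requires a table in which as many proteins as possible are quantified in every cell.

Nanogram digests lose peptides during purification, probably by adsorption, which leaves gaps in that table. Polyethylene glycol (PEG) at 0.01–0.1% can outweigh this loss. Before adding beads, mix nineteen volumes of digest with one of 0.2–2% aqueous stock containing equal shares of PEG 200, 400, 600, 3000, 4000 and 8000. The evidence is still slight, so confirm the gain against an unprocessed clean standard.

SDS is an unreliable alternative because smaller samples tolerate less. A 250 ng digest withstands 5%, whereas 1% deprives a 10 ng digest of about three identifications in four.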